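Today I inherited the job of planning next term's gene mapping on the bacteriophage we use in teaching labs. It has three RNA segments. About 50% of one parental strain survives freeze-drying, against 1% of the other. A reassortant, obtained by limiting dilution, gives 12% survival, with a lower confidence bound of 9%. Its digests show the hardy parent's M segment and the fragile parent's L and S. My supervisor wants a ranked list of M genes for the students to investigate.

A genotype like this comes from diluting a cross, growing a positive well, and cutting amplified fragments at a few sites. The well may have received several particles, and uneven amplification or a faint band can conceal a substantial second population. Most mutations go unseen too. If survival really comes from hidden hardy L or S, my whole gene list will be wrong.

My priority is therefore to sequence all three segments from the passage we freeze-dried, together with our own parental stocks. I will inspect raw traces wherever the parents differ, since a consensus hides minorities. Both alleles at several sites along a segment indicate a mixture, even if the other segments are pure.

I will also genotype known parental blends to find each segment's detection limit. Sanger sequencing generally needs a minority of roughly 15–25%.

How much hardy phage would be enough? Surviving fractions add on a linear scale, so f = (observed − low)/(high − low). Using the lower bound, I get (9 − 1)/(50 − 1), or about 16%. I can dismiss a mixture only if that clearly exceeds my measured limit, so even clean traces may not settle it. If our assay involves regrowth or saturates, far less could suffice.

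The other essential job is to plaque-purify again, then genotype and freeze-dry several subclones. Disagreement among them would suggest a mixed stock. Agreement leaves mutations open, because subclones inherit their founder's changes. I will list all differences from the parents and compare isolates from independent crosses, plus the reciprocal genotype, remembering that even these can share a variant from a parental stock.

I will rank genes once survival consistently follows M in verified clones. For now, my supervisor gets this statement: the detected genotype implicates M, but mixture and additional mutations have not been excluded.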